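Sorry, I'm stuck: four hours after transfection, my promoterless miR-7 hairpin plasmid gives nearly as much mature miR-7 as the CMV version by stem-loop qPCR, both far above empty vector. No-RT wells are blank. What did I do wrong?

You may have done nothing wrong in the transfection. My best bet is that the assay is detecting carried-over plasmid. Four hours is early for much mature miRNA to accumulate, while input DNA is abundant, and both constructs carry the miR-7 sequence that the empty vector lacks. Blank no-RT wells don't exclude this, because most of the signal from DNA needs the RT step, probably because reverse transcriptase also copies DNA.

These are the causes I would consider, in order:

1. Plasmid DNA is contaminating the RNA, as it carries through both TRIzol and total RNA columns. Wash the cells well before lysis. Digest 5 µg of RNA with 4 units of RNase-free DNase I and 40 units of RNase inhibitor in 20 µL of 1× buffer for one hour at 37°C. Add EDTA to 5 mM, heat at 75°C for 10 minutes and chill, or clean it up by a method that retains small RNAs. Confirm removal with a backbone qPCR.

2. The promoterless plasmid is being transcribed. Backbones often have cryptic promoter activity, although matching CMV would be surprising. An upstream polyadenylation and pause cassette can reduce it, but a hairpin mutant that cannot be processed makes a useful additional control.

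3. The plasmids were mixed up or cross-contaminated. Check the actual tubes by digest or whole-plasmid sequencing, and retransform if necessary.

The quickest test uses the RNA you already have. Split it into mock-treated, DNase-treated and RNase-treated portions, using DNase-free RNase, and run the full assay. Alongside these, run empty-vector RNA spiked with about 1 ng of promoterless plasmid, with and without DNase and RT. If DNase removes the sample signal but spares your reference RNA, and the spike reproduces the signal, you have your answer. If only RNase removes it, the template is RNA, so check plasmid identity and then suspect cryptic transcription. A spike signal that survives DNase suggests incomplete digestion or, less likely, bacterial hairpin transcripts in the plasmid prep, so digest again before making a cleaner prep.

For the next transfection, change the medium at four to six hours and harvest at 24 and 48 hours, when CMV should be well ahead. Keep the DNase step, since plasmid persists and can inflate the CMV value too. If the two still match, use a small RNA northern blot or a miR-7 luciferase sensor to see whether either makes real mature miRNA.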